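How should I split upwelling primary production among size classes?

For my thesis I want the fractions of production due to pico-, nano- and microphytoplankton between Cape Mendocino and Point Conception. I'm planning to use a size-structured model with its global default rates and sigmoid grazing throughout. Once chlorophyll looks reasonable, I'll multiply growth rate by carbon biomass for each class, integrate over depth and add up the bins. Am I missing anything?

Your arithmetic is fine, but it inherits whatever community the model grows, and reasonable chlorophyll doesn't tell you that the community is right. Sigmoid grazing gives prey a refuge at low concentration. There is a California model in which sharing such a refuge across grazers puts tiny cyanobacteria first in regional biomass for most or all of the year, with diatoms at the bottom. If yours does that, you could assign coastal production to the wrong sizes.

Start by comparing nearshore biomass for each group with microscopy and flow cytometry estimates. If the diatoms are close, carry on as planned.

If they are well short, don't just strengthen the refuge. In that model a common threshold as high as 1 mmol C/m³ still leaves them at the bottom. They take over the coast when each grazer has its own threshold:

T = 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³.

To implement it, add up each grazer's prey, weighted by preference, to get F. Set X = max(F − T, 0) and multiply its maximum grazing rate by X/(X + k)·(1 − exp(−ΛX)). Here k is the half-saturation constant and Λ = 1 m³/mmol C. This takes the place of your sigmoid factor, and the rest of the grazing term stays.

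Success in other codes hasn't been established, so do one rerun with that edit alone. A coastal box fed with upwelled nutrients will serve if the full grid is expensive. Compare diatoms, chlorophyll, zooplankton sizes and the zooplankton-to-phytoplankton carbon ratio with both a matching sigmoid run and field data. If the ratio comes out low, try 0.025 in place of 0.012, which lifts it and shifts plankton sizes slightly upward.

Expect small eukaryotes to gain too, and large grazers to be scarce. The very biggest diatoms stay missing, so inspect your top bin.

If diatoms come back and the rest is good enough for three size fractions, partition production from the new run. Otherwise, work through nutrient supply, growth and grazing rates, prey switching and mortality first.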